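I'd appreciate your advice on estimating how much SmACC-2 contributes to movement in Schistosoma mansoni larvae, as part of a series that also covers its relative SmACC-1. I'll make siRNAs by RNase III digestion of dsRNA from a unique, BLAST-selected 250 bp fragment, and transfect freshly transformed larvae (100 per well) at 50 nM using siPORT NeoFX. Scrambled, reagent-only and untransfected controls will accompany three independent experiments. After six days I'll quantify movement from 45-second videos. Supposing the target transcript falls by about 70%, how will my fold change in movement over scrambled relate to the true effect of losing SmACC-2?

Comparing with scrambled siRNA accounts for transfection and general siRNA exposure, leaving the effect of whatever your pool silences. Could that include SmACC-1? Appreciable cross-silencing would generally need nearly identical stretches of about 20 bases, which a fragment chosen as unique by BLAST should lack. Each siRNA is also a small fraction of the 50 nM pool, which dilutes weaker, seed-based effects. It is reasonable to attribute the change to SmACC-2.

The knockdown is partial, however. About 30% of the transcript remains, protein made before transfection may persist at day six, and uptake will vary among larvae. Movement also need not scale with receptor number, so you cannot correct the result by dividing by 0.7.

Your fold change should therefore give the right direction but probably lie closer to 1 than the effect of complete loss. If SmACC-2 restrains movement, for example, larvae will move more, and its complete removal should do at least as much. Report it as a conservative estimate, obtained at about 70% transcript knockdown.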